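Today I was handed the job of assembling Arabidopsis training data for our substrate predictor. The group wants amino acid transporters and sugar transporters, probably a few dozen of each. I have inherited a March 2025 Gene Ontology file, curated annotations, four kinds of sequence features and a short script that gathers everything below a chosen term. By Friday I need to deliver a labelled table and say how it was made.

The script trusts two claims for each label: that the protein has its annotated function, and that this function is a kind of the transport I want. Curation supports the first. The second rests on is_a links, which can be wrong, so stricter evidence codes will not protect me.

I know of one such mistake. The 2025-03-16 release files glutamate-gated ion channels, GO:0004970, beneath amino acid transporters, GO:0015171, although they conduct inorganic ions. Arabidopsis has glutamate receptor-like channels, so I need to look for that path in my file.

First I will print both roots and their descendants with definitions and directly annotated proteins. For each populated term, I will ask whether the named substrate really travels across the membrane. Where it does not, I will walk up the parents until I find the bad link. I have no idea how frequent these errors are, so the sugar terms get read too.

Next I will remove each offending term and everything below it from the term list, then collect proteins afresh from direct annotations. Propagated tables could bring the error back. A protein with another valid transport annotation stays. Sorting the result by family, domain and other functions should show the channels gone and the amino acid permeases still present.

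As a backup, I can standardize each feature set, retain principal components covering 95% of the variance, and run an Isolation Forest. I will look up anything flagged in at least two of the four sets. A real but unusual transporter can be flagged, so a flag alone will not change a label. Any purely statistical removal belongs inside training folds, or I risk flattering the scores.

The correction may touch very few proteins and barely move accuracy. My handover will justify each exclusion by what the protein does and name the release used.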